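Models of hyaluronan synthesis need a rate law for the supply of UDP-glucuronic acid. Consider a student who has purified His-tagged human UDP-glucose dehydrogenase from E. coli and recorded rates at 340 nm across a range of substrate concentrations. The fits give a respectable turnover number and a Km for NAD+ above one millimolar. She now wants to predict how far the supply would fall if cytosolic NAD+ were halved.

Such curves arise because the enzyme leaves its bacterial host carrying UDP-4-keto-xylose. This inhibitor withstands ordinary washing, dialysis and gel filtration, causes a lag, and can inflate the NAD+ Km tenfold or more while barely changing turnover. Her model would therefore exaggerate sensitivity to NAD+. She should rebind the protein to affinity resin and apply glycerol-free 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, until nucleotide stops emerging at 260 nm. After elution and dialysis, she must confirm that boiling releases essentially no nucleotide and that the lag has vanished, then remeasure the constants.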